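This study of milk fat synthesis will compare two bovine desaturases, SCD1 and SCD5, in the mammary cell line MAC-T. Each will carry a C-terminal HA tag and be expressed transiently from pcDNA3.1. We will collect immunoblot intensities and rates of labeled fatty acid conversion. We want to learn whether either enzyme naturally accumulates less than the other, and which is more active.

Both desaturases should be compared in a second high-expression vector before any difference in abundance is credited to the enzymes. A common backbone can restrict one family member much more than another. That is known for human G6PC2 and G6PC1 in rat 832/13 cells, which are far apart in pcDNA3.1D and about equal in pJPA5. With pcDNA3.1 alone, we could misdescribe a desaturase as inherently scarce or wrongly drop it as impossible to assay.

Constructs and transfection. We will place both coding sequences in pJPA5 without changing their tags. The four constructs will be transfected side by side at our routine dose and at one quarter of it. Each will be represented by at least two independent plasmid preparations.

Quantification. Lysates will be serially diluted so that both strong and weak bands can be read in the linear range. Signals will be corrected for dilution and loading. For each vector and dose, we will divide the level of the enzyme that is scarcer in pcDNA3.1 by the level of the other, showing each preparation separately.

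Activity. Rates will be compared at matched, measured protein levels, even if that requires a different vector for each enzyme. Conversion by empty-vector cells will be subtracted, and a catalytically dead mutant with normal expression will serve as a negative control. Equal abundance will not be taken to imply equal activity.

Decision rules. The main result will be how the abundance ratio changes between vectors. If a gap shrinks only at the routine dose, we will suspect that the more abundant enzyme has reached a cellular ceiling. If it survives the change of vector, we will measure transcript levels and protein turnover before describing it as intrinsic. If it shrinks at both doses, we will report it as vector-dependent and carry the better vector into the remaining experiments.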